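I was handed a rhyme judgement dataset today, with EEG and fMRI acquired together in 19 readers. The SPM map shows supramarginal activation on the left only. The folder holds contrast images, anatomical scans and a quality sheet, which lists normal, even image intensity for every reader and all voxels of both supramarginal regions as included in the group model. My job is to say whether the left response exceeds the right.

I should run the usual paired comparison on each reader's mean contrast values from matching left and right regions. A blank area can mislead when EEG leads darken the images enough for SPM to discard cortex before fitting anything, and in that event I would need to restore coverage first. Here the sheet already shows that brightness is intact and both regions entered the model, so I have nothing to repair. I will report the hemispheric difference with its confidence interval and base my answer on that.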